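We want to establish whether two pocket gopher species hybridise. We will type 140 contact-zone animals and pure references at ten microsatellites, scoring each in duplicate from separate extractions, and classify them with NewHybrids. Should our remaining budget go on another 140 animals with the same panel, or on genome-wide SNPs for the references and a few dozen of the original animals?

Best answer. Many people would worry about scoring slips, but your independent duplicates should catch those.

The larger issue is that your conclusion rests on a handful of positives from many tests. If each negative has some chance of being misread, false positives grow in step with the sample. Wildlife surveys overestimate occupancy in this way, as occasional old droppings judged fresh accumulate over visits to empty plots.

Your empty plots are pure gophers, whose correctly scored alleles may match the other species in length, probably through recurrent mutation. Doubling the sample could just narrow the confidence interval around a fictitious hybrid frequency.

Choose the SNPs. NewHybrids can call about one pure animal in ten a hybrid on a panel like yours, giving fourteen now and twenty-eight after more trapping, without any interbreeding. First simulate parentals from your references to find whether your count exceeds your own error rate. See which calls survive Structure at K = 2 and changes of sample set. Then include all flagged animals in the SNP run, and accept as hybrids those that show mixed ancestry and fall between the species on the principal component separating them.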